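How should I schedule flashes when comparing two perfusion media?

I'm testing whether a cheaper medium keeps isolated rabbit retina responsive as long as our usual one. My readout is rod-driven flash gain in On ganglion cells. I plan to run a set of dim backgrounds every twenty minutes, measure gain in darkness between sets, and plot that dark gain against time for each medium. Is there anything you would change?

Build your time course from fixed flashes on one dim background. Take any dark data you need beforehand, at several strengths, with a fresh piece for each run. Then measure your chosen background straight away and after every set. Once responses settle, subtract the preflash baseline, divide by flash strength, and plot gain relative to its first value, with error bars. Look for sustained declines.

The concern comes from primate On parasol cells, where dark gain is nonlinear, a little below peak, and very sensitive to previous illumination. It can read higher after backgrounds that bleach practically nothing. In your experiment, such a rise could offset deterioration and flatter a poor medium. A few extra minutes of darkness may not fix it, as recovery hasn't been well characterized.

Try 0.05 isomerizations per rod per second initially. That choice comes from sparse macaque data, so confirm that rabbit responses there repeat reliably and halve when you halve the flash. Before relying on repeated dark measurements, compare exposed pieces with pieces kept dark equally long.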